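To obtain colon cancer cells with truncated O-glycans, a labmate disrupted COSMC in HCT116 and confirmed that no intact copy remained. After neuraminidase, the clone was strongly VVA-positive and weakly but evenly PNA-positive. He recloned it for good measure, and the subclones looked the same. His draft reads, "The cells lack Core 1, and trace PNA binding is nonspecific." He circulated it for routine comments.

Neither half of that sentence follows from the work. Genotyping and recloning argue against surviving unedited cells, but they leave open whether edited cells make Core 1. The synthase gene, C1GALT1, is intact, and its product appears to get low-efficiency help from COSMC2, a COSMC relative previously thought to be a pseudogene. Weak, even staining is what that would produce, and further recloning would not be expected to remove it.

Cross-reactivity could look similar, so the deciding control is a C1GALT1 knockout in HCT116. Sugar competition cannot replace it, because it would also block binding to other glycans. He should treat both knockouts and the parent with neuraminidase, measure PNA by flow cytometry, subtract the synthase knockout's signal from the other two, and divide the clone's remainder by the parent's. Relative binding reproducibly above zero probably indicates Core 1.

Compensation is supported only by lectin staining and may not occur in this line. Selectively deleting COSMC2 in his clone would test it. Meanwhile, he should write, "Core 1 is strongly reduced, and the faint staining may reflect COSMC2-supported synthesis."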